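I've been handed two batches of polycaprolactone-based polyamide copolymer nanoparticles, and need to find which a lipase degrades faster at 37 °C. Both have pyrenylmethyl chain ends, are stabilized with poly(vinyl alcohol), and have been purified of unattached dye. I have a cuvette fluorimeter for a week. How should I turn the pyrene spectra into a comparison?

Leftover free dye would be the obvious nuisance, but purification has dealt with that.

Whatever number I choose will describe the label's surroundings, and only indirectly the broken bonds. Such numbers can start in unexpected places and change course midway. If I simply scored a fall in I_III/I_I, or its final size, I might miss digestion or put my batches in the wrong order.

In pyrene end-labelled poly(ester amide) particles, the ratio starts water-like, around 0.61, perhaps owing to the polar backbone. It increases to 0.67–0.69 with degradation, and can peak early and partly subside. My copolymers may be less polar, so even the direction needs testing.

First I'll compare each intact batch with a portion given 2 mM NaOH for 24 hours at 37 °C, checking cleavage by mass spectrometry. Then I'll follow I(387 nm)/I(376 nm) from baseline, every few minutes at first, beside enzyme-free controls. If both batches rise and turn over, I'll rank them by time to the peak, with light scattering to check how much remains.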